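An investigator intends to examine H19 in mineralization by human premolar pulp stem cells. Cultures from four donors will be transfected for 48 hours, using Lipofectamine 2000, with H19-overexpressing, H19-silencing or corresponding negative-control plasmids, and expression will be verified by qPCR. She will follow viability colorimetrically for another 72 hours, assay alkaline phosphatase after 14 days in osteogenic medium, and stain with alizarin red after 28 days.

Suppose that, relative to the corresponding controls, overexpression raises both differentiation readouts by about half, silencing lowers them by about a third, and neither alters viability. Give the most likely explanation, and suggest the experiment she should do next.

H19 most likely promotes odontogenic/osteogenic differentiation of these cells. She should next silence H19, restore it with a silencing-resistant construct, and test whether mineralization and RUNX2, DSPP and DMP1 expression recover.

Raising and lowering H19 move both an early and a late readout in opposite directions, while unchanged viability argues against a simple difference in cell number. Lipofectamine and plasmid DNA can stress cells, but the corresponding controls receive the same exposure, so that shared stress cannot explain the opposing effects. Successful rescue would confirm specificity and provide a system for testing mechanism, such as whether H19 sequesters a microRNA that restrains differentiation.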